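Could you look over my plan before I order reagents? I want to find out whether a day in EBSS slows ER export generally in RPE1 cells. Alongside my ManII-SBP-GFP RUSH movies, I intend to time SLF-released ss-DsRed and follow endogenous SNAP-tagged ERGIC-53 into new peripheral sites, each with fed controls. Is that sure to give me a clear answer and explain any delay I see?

It will test whether the slowing is general, but it may not explain it. Expect ManII to stay late while ss-DsRed and ERGIC-53 return to about fed rates. That split could reflect slower biotin-triggered release or a real ManII defect, and your assays differ in too many ways to say which. Extra RUSH cargoes would share the same release step, so try much more biotin first, in fed and starved cells. If the gap closes, release was limiting. Go ahead, and claim a general defect only if all three assays slow.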